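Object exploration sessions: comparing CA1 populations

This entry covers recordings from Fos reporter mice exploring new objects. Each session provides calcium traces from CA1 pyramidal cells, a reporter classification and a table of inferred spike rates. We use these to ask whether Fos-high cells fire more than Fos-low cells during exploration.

1. Read equal inferred rates as suggesting greater or differently patterned Fos-high firing. Induced cells give less calcium signal per spike in slices, despite similar kinetics and electrophysiology, so shared settings probably undercount them.
2. Check this locally, because evidence is limited. Image both cell types with our indicator while triggering known spikes and bursts in current clamp.
3. If responses are roughly linear, divide the session's high-to-low ratio of integrated ΔF/F per second by the calibrated high-to-low ratio of integrated ΔF/F per spike. This converts relative signal into estimated relative firing.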